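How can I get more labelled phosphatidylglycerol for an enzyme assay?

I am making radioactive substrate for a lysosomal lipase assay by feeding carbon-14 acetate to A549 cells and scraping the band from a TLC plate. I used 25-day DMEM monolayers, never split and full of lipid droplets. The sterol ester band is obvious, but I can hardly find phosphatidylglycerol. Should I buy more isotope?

Try younger cells first. Phosphatidylglycerol synthesis falls steadily in unsplit A549 cultures and is nearly gone by day 25, so extra isotope will help little. Those droplets accompany metabolic decline and do not show surfactant production.

Plate 200,000 cells per 90 mm dish, add 0.5 µCi/mL labelled acetate in serum-free DMEM on day 2, and extract on day 4. Overall lipid secretion per unit protein peaks nearer day 7. These dates are approximate and describe output per biomass, so check band counts per dish on both days before scaling up.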